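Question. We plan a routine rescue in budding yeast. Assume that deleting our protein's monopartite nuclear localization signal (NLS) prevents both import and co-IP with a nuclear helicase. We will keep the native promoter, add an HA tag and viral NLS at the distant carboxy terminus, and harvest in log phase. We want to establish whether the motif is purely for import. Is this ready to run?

Best answer. Not quite. You are installing a near copy of what you removed, then scoring only the end product. Whenever a stand-in can complete the job, a normal result hides the loss. Protein chemists meet this in bacteria engineered to put phosphoserine at a stop codon: without the termination factor, ordinary amino acids slip in, and good yields disguise missing phosphate.

Your stand-in would be the viral NLS, whose basic residues might support helicase binding. You would then credit the whole recovery to import. That mechanism is conjectural, and I can't say that it applies in yeast, but distance along the chain doesn't exclude it.

A positive rescue would leave the binding role unresolved, so add two constructs without any extra signal. Align your motif to the classical four-residue core and alter only position three, where importin is most forgiving, once to alanine and once more conservatively. Verify nuclear localization, then run the co-IP with wild type and the deletion. A nuclear mutant that drops the helicase implicates the motif in association.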